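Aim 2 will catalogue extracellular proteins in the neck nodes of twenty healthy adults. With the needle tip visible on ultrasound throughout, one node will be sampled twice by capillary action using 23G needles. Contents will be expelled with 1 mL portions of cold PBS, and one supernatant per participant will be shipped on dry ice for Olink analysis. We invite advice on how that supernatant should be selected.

Reviewer's comment: Many readers will worry about missing the node, which continuous imaging adequately addresses. My concern is the ratio of specimen to diluent. Where very little is gathered and then greatly diluted, yield can govern what is detectable more than cleanliness does. A needle's contents become about one percent of your tube, so selecting the clearest supernatant could shorten the catalogue and make participants look needlessly unlike one another.

Please specify the first flush from the second puncture, made with a fresh needle. It tends to give a fuller, more uniform profile than the first puncture does, although support is limited and the reason unproven. It may be red, but carried-over blood does not appear to explain the signal, so colour alone should not exclude it. Budget also for finger-prick controls, collected in identical needles and flushed with 1 mL. Under one detection rule, count the proteins present in each aspirate and undetected in its control.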